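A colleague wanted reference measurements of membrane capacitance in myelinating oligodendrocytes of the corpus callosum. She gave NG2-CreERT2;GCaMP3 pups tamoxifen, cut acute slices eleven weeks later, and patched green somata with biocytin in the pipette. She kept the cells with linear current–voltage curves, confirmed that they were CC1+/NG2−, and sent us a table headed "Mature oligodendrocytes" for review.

The heading should read "Differentiating (putatively premyelinating) oligodendrocytes, selected by live fluorescence." Native GCaMP3 fades as these cells mature, so choosing green somata tends to pass over the myelinating ones, even after eleven weeks. Her criteria cannot reveal this, because cells become linear and CC1+/NG2− before they make myelin.

She should stain filled cells for myelin basic protein (MBP), using 1% Triton and four nights in primary antibody, then trace their branches through confocal planes about 0.3 µm apart. Projections of densely myelinated callosum will give false overlap. A cell is myelinating if its processes continue into MBP+ sheaths. It is negative only if nearby myelin stains at the same depth.

The evidence for fading is qualitative and comes from cortex, so she should also stain fixed callosum with anti-GFP and see whether myelinating cells emerge only after amplification. For the reference values she wanted, she should use a reporter verified to remain bright in mature cells.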